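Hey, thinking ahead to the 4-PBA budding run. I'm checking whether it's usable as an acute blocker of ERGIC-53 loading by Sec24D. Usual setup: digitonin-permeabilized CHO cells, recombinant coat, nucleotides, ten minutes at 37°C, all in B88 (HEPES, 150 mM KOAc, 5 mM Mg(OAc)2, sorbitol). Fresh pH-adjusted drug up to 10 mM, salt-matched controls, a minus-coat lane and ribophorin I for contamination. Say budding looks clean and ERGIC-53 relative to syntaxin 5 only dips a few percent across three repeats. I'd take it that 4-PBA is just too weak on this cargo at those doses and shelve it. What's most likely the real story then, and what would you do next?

Would I trust a small dip? Three clean repeats would convince me that the effect is small in this reaction. Fresh drug, adjusted pH and matched salt remove the obvious artifacts. Permeabilized cells make access an unlikely problem.

Could the ratio hide inhibition? It could if syntaxin 5 fell too. But Sec24D recognizes it through a separate IxM site. With overall budding intact, I consider that a smaller risk.

How should 4-PBA work? ERGIC-53 ends in two phenylalanines, and the coat reads that hydrophobic end together with its free carboxylate. The drug is a small mimic of such a terminus, with a phenyl ring and a carboxylate. Its binding is weak, so competition for the pocket matters.

Is anything else in the tube a carboxylate? Yes, B88 supplies about 160 mM acetate. That is sixteen times your top drug dose. Acetate lacks the ring and should bind far more weakly. At that concentration, though, it could still occupy the basic site that holds the carboxylate. That would raise the dose of 4-PBA needed. It might also weaken this mode of cargo capture already, leaving the remaining export more dependent on other contacts. Salt-matched controls wouldn't expose this, because every lane contains the acetate.

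Could the drug simply be weak? It could, since oligomeric ERGIC-53 presents several tails and may be hard to displace. But this buffer can't separate that explanation from masking.

My leading suspicion is that acetate is blunting the effect. That is an inference from the chemistry, and I hold it with moderate confidence. I would repeat the titration in B88 beside a version with potassium and magnesium chloride replacing the acetates. Confirm that drug-free budding survives the swap. If ERGIC-53 loading still barely moves without acetate, I would shelve it.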